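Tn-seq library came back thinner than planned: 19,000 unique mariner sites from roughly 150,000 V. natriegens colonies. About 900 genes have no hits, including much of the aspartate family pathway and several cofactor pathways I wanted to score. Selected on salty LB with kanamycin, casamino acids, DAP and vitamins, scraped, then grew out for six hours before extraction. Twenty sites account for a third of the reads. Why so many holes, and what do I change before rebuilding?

Most likely the library was bottlenecked and then skewed by outgrowth. With only about four sites per gene, hundreds of genes will be empty by chance, on top of several hundred essentials, so don't score those pathways yet.

First inspect the twenty dominant sites. Vector or donor sequence means carryover, and DAP would let a DAP-dependent donor survive selection, inflating your colony count. Genuine junctions suggest clonal expansion or PCR jackpots. Re-prepping with more DNA and fewer cycles will show whether sites were lost during preparation.

For the rebuild, use several short, independent matings, counterselect the donor another way if keeping DAP, and confirm that kanamycin (around 200 µg/mL) kills wild type on your plates. Aim for 300,000 well-separated colonies and extract straight from the scrape. Persistent holes may reflect poor supplement uptake. In particular, added DAP may not rescue V. natriegens mutants that can't make it, so I'd omit it from the selection plates and test those genes by complementing before deleting.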